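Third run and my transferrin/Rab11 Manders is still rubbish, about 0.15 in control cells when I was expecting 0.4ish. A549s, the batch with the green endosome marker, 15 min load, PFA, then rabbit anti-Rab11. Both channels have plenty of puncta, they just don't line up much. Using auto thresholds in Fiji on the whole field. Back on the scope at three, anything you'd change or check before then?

First check which dyes you used, because that batch already has something in the green channel. If either the transferrin or the Rab11 secondary is 488, you're also measuring the endosome marker, whose extra puncta could drag Manders down. Image unstained cells from that batch at your usual settings. If puncta appear in either measured channel, switch to parental cells, or use 568 transferrin and a 647 secondary, scanned sequentially.

If the colours are already separate, the load is my next suspect. At 15 minutes, much of the transferrin is still in early endosomes. If there's time, compare 15, 30 and 45 minutes at 37°C, looking for a perinuclear pool building up.

Include parental cells, and find out what the marker is. Highly expressed Rab5 can hold cargo back. A 2xFYVE or PX probe sequesters PI3P and can scatter Rab11 and keep transferrin from reaching it, even in dim cells with normal transferrin release. That's uncertain in A549s, but if only the parental cells have a central Rab11 cluster, use those and stain EEA1 for early endosomes.

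Before three, reanalyse a few existing cells with background subtraction, individual cell outlines and one consistent threshold rule, as whole-field auto thresholds can be badly off. Inspect the masks, use single planes or stacks rather than projections, and check you're reporting the fraction of transferrin in Rab11. Rotating one channel 90 degrees in a cytoplasmic crop estimates chance overlap.

At the scope, check channel alignment with multicolour beads. If Rab11 shows no perinuclear enrichment even in parental cells, run a secondary-only control and try 0.1% saponin for permeabilisation. Bear in mind that 0.4 depends heavily on the analysis method.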